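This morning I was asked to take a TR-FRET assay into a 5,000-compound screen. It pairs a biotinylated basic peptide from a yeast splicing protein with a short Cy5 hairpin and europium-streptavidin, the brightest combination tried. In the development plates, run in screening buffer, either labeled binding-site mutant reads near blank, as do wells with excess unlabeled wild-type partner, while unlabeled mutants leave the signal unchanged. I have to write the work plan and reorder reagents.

Do I have any reason to change this design? Picking the brightest format goes wrong when much of its signal is independent of the binding site. That can happen with Tat-TAR and streptavidin, where mutant RNA still signals and competitor has little effect. Here the mutants lose the signal, and only wild-type partners compete, in the buffer I will actually use. The signal is specific and displaceable. I'll reorder the same reagents, since rebuilding around FLAG would solve nothing.

The rest of my plan is routine.

1. I'll cross-titrate peptide and RNA, starting around 50 nM each, and choose concentrations that give a comfortable window without saturating binding. My readout will be R = emission at 665 nm / emission at 615 nm.
2. I'll titrate europium-streptavidin separately and check that the assay tolerates the DMSO that comes with the compounds.
3. I'll start with a 30-minute incubation of partners and compounds, add the detection reagent, and read after 30 more minutes. A later reading will tell me whether the signal holds while plates wait in the stack.
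4. I'll fill a trial plate with uninhibited and competitor-treated wells and calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|. Above 0.5, I can proceed. Below that, I'll look at dispensing and concentrations.
5. I'll run the library with both controls and no-peptide blanks on every plate, inspecting the separate channels for quenching or compound fluorescence.
6. I'll retest hits across a range of doses and confirm them by gel shift. Survivors will go into a yeast splicing reporter, an intronless control reporter and a viability assay. I expect few to work in cells, and I'll suspect another target if cellular potency greatly exceeds biochemical potency.

The order can go out today.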